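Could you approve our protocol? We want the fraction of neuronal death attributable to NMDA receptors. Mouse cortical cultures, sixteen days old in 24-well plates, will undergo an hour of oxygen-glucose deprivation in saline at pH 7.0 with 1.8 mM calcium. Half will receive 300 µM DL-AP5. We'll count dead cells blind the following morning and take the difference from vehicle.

Taking that difference assumes that the drug changes just one cause of the outcome. If it has a second, contrary effect, the two partly cancel and the target looks unimportant. Electrophysiologists meet this with gadolinium, which appears to block an outward current along with the inward sodium leak being measured, making the leak seem small.

For you, reduced NMDA receptor injury could be offset by extra injury through ASIC1a, the acid-sensing channel, leaving your fraction too low. The offset by AP5 itself is unproven, but its action on the channel is established: the L-isomer, like glutamate, enhances ASIC1a currents near pH 7.0.

Please substitute 50 µM pure D-AP5, and bring the finished solutions within 0.02 pH units of each other. Then duplicate both groups with 100 ng/mL psalmotoxin-1 to inhibit ASIC1a, and sample the medium for glutamate. You need this because blockers with no direct action on the channel can still raise glutamate during deprivation and increase ASIC-dependent death. If D-AP5 protects only alongside psalmotoxin, read that as evidence of a masked NMDA receptor contribution.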